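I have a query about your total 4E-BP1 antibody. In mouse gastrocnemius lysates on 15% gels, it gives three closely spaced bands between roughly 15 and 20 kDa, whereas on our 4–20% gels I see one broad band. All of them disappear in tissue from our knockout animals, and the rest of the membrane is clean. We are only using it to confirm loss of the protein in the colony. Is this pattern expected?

Yes, that pattern is expected. The three bands are differently phosphorylated forms of 4E-BP1, usually called alpha, beta and gamma, with the most phosphorylated migrating slowest. A 15% gel separates them, whereas a 4–20% gradient often compresses them into one broad band. Their disappearance in your knockout tissue is strong evidence that all three are specific.

Either gel is suitable for confirming loss of the protein, so use whichever is more convenient. Keep a wild-type lane and a loading control on each blot so that an empty lane is interpretable. The relative band intensities may shift with feeding or activity, which will not affect your conclusion.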